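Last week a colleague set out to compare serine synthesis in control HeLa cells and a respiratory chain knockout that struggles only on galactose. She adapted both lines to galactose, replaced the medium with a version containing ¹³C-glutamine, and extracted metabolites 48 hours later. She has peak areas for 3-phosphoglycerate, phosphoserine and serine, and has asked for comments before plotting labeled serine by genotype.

Review: Glutamine barely labels 3-phosphoglycerate, even over days, so that plot would probably compare two weak signals. Repeat the experiment with glucose as the tracer. After 72 hours on galactose, add a little concentrated [U-¹³C₆]glucose directly to the medium already in the wells, and extract at 10 and 30 minutes. So brief an exposure labels the precursor well and can leave the galactose defect intact. Verify that the 3-phosphoglycerate M+3 fraction is substantial and similar in both lines. Lower M+3 fractions in phosphoserine and serine then indicate a downstream block.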